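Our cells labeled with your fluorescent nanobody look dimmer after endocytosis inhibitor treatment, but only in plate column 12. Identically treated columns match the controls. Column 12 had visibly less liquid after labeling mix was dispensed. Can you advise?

Column 12 most likely received too little labeling mix. Since identically treated columns match the controls, the dimming isn't evidence of an inhibitor effect.

1. Exclude column 12, recording the low volume as the reason, and analyze the remaining wells.
2. Next time, prepare 15 to 20% extra mix plus the dispenser's dead volume, since the last column suffers when the reservoir runs low. Prime the lines or check that the tips fill evenly.
3. Spread treatments and controls across the plate, and fill the outer wells with buffer if you can spare them.

If it recurs, dispense dye into a spare plate in reverse order. A shortfall that moves to column 1 means the supply is running out, while one that stays in column 12 suggests an alignment or programming problem.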